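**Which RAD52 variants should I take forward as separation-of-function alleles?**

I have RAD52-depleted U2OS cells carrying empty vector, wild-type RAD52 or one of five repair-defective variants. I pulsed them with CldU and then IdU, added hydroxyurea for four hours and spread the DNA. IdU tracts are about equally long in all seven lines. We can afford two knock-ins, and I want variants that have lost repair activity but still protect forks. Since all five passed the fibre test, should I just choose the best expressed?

**Best answer**

Don't choose yet, because your empty vector passed too. A tract stains for its whole length provided one labelled strand remains. If MRE11 removes just one strand from a reversed fork's arm, an unprotected fork looks protected. This appears to happen when RAD52 is impaired, possibly because RAD52 helps MUS81 trim the leftover flap. You need to remove that strand with S1 nuclease before spreading.

1. Use a neutral comet assay to pick a stall that ends before double-strand breaks appear, since their resection also exposes nascent DNA. Start with 2 mM hydroxyurea for four hours.
2. Label and stall each line with and without 50 µM mirin, an MRE11 inhibitor. Include unstalled controls, and prepare two dishes of everything.
3. Permeabilise the attached cells for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100.
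4. Wash with PBS, then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6).
5. Give one dish 20 U/mL S1 and its partner buffer alone, for 30 minutes at 37°C.
6. Wash with S1 buffer, then 0.1% BSA in PBS. Scrape, pellet, lyse and spread.
7. Measure IdU in dual-labelled fibres, comparing each line with the identically digested wild-type add-back.

Drop variants whose tracts shorten after S1 and are rescued by mirin. Choose among those that still match wild type, provided the empty vector now fails. That control matters because the fibre evidence for this effect is thin, and you need to establish its size in your cells.

S1 also cuts daughter-strand gaps, so check by non-denaturing IdU staining. A 20-minute pulse marks nascent DNA, while 24 hours plus a two-hour chase marks parental DNA. Degradation should raise the nascent signal, and mirin should suppress the rise.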